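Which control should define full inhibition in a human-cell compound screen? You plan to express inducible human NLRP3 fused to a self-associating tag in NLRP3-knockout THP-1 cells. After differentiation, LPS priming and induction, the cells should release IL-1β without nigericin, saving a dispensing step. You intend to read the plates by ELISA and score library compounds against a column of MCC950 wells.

The detail that matters is that a clustering tag replaces the trigger. In immortalized NLRP3-knockout mouse macrophages, mouse NLRP3-YFP fused to PACT, TDP43 or a GOLGB1 fragment largely or fully resists MCC950 despite an unmutated binding site. Your species, cells and tag differ, so treat this as a reason to check. Similar resistance would leave you with almost no window for scoring compounds.

1. Before screening, titrate MCC950 from 0.1 to 10 µM beside oridonin at 0.5–2.5 µM or CY-09 at 1.56–6.25 µM. The latter two ranges suppress the mouse fusions and are starting points here. Run the curves at both low and high induction. This comparison decides which control you can use.
2. Include nigericin-stimulated cells with wild-type NLRP3. Inhibition there confirms that each drug is active and separates a resistant construct from a bad stock.
3. Include a trimerized pyrin domain, which signals without NACHT. Discard doses that inhibit it, because they point to effects on priming, viability or later steps in the pathway.
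4. Dispense inhibitors 30 minutes before LPS and inducer. Do not rely on later addition to reverse signaling.
5. Collect supernatants about 11 hours afterward and measure human IL-1β. Calculate 100 × treated/vehicle for each construct at each induction level.
6. Do not describe the assay as NACHT-independent on the strength of a flat MCC950 curve. Test that claim by disabling ATP binding with a Walker A mutation in the fusion. If activity disappears at similar expression, the fusion still needs NACHT.

Keep MCC950 in the control column if it inhibits at the induction level you will screen. Otherwise, fill that column with oridonin or CY-09 at a dose that suppresses your fusion and spares the pyrin domain control.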